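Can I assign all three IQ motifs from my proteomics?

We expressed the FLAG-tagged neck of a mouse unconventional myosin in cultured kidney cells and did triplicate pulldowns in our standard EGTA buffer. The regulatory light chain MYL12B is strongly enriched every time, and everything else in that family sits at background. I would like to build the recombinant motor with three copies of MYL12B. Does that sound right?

Test calmodulin first, by running a 1 mM calcium pulldown beside your EGTA one and doing add-back whatever the outcome. Your replicates show only what survives washing. Calmodulin could hold two of those sites on the active motor in EGTA and be rinsed off every time.

Measure gliding without calcium across 0–10 µM calmodulin, and titrate MYL12B with and without it. Rescue suggests vacancies. If surplus MYL12B slows the rescued motor, provide it solely by coexpression and keep calmodulin saturating. Not every myosin will behave this way, so let the titrations decide.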